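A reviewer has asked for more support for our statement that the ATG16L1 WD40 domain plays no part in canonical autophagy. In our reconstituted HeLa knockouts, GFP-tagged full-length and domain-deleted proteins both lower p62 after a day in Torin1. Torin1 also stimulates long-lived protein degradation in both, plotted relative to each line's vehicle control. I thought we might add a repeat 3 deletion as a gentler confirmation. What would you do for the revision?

Your results show that the truncated protein can respond to Torin1, but they leave its speed and resting activity untested. I would organize the revision around those two questions.

Start by replotting the degradation data. Dividing by each line's vehicle value forces the baselines to be equal, even if one line barely degrades anything. Put the untreated values side by side. Without the WD40 domain, basal turnover can resemble a knockout's while remaining responsive to Torin1.

Next, confirm that your lines express the constructs stably and equally, and that full-length rescue reproduces parental behavior. Include the knockout in every run.

Then repeat the basal measurement. Supply azidohomoalanine for 18 hours, allow two hours of chase to clear short-lived proteins, and read the remaining label 12 hours on. Extra retention in the truncated line means reduced degradation.

After that, blot LC3 and p62 at 0, 1, 3, 6, 12 and 24 hours of Torin1. Take flux as the bafilomycin-treated LC3-II signal minus its bafilomycin-free counterpart, both corrected for loading. Clearance that normally takes a few hours may take the mutant about a day, which is exactly when you looked.

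Follow up any defect with GFP pull-downs before and after treatment. Less FIP200 or WIPI2 alongside unchanged ATG5 would implicate recruitment.

Do not count on repeat 3 for confirmation. Removing one repeat ruptures the propeller and is harsher than your existing truncation. Expect essentially no lipidation, and possibly no FIP200 binding despite an intact site. For a selective single-membrane defect, add K490A.

Finally, fit the claim to the outcome. Evidence for these defects is limited, and other laboratories have found the domain largely dispensable, so your statement may survive. Keep it if early flux and untreated turnover both match the full-length line. Otherwise, say that induced autophagy can proceed without the domain and describe the defects.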